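An X-ray scattering specialist might assume that sturdy collagen would withstand resin embedding better than delicate muscle filaments. Yet in Technovit 9100 the collagen signal can disappear, for unknown reasons, while the filament lattice persists with spacings roughly 30% smaller. An orderly structure can therefore owe its dimensions to the chemicals used to preserve it.

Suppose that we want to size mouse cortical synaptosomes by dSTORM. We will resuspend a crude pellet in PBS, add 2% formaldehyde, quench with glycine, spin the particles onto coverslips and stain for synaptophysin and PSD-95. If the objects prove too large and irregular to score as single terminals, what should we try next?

As with the muscle, every measurement follows a treatment that can move material while setting it. The terminals correspond to the lattice and the fixative to the embedding process, but the error runs the other way. Free particles stick together, inflating sizes and creating false synapses. The remedy differs too, since formaldehyde alone leaves muscle spacings nearly native.

Formaldehyde itself clumps suspended synaptosomes, even at 1% for ten minutes at 4°C followed by glycine. Its reversible reactions probably escape complete quenching. Change to the crosslinker EGS, which adds no visible clumping, although the evidence is qualitative.

Dilute a fresh stock in dry DMSO to 2–2.5 mM in the PBS suspension. Fix for ten minutes, then quench with 50 mM glycine for 30 minutes at 4°C. Leave the negatively charged particles on positively charged, polylysine-coated glass for an hour, where they attach without spinning. Their sizes should match those of an unfixed aliquot plated equally densely.

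Unfixed synaptosomes also aggregate, so minimise pelleting and delays. Before trusting any pairing, mix separately dyed aliquots ahead of processing and look for objects bearing both colours.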